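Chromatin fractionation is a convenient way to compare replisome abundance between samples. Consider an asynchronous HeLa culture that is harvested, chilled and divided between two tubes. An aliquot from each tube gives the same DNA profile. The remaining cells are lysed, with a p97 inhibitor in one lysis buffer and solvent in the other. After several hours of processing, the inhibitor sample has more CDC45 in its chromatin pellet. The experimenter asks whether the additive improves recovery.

A direct comparison answers this question. Normalise pellet CDC45 to histone H3, calculate the ratio of inhibitor to solvent, and repeat with independent cultures. A ratio consistently above one indicates better recovery.

Identical DNA profiles can mislead when living cells spend hours under p97 inhibition, because all phases may stall together. Such experiments require EdU labelling before treatment to track subsequent DNA gain. In this example, however, the drug first meets the material at lysis. Both samples share the same cell-cycle history, so there is no difference in progression to measure.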